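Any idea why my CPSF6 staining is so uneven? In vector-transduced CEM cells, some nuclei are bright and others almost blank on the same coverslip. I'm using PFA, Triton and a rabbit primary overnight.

Uneven antibody access is my first guess. CPSF6 should be in every nucleus, and vector normally redistributes it into puncta rather than depleting it.

Settle the cells as a sparse monolayer, fix in 4% PFA for 10 to 15 minutes, and permeabilize with 0.5% Triton for 15 minutes. Use plenty of antibody solution and never let them dry.

Co-stain with a mouse antibody against another nuclear protein, since DAPI enters regardless. If both fail together, suspect access, and try cold methanol if it persists. Exclude cells with condensed or fragmented DNA, which are mitotic or dying.

If only CPSF6 varies, compare untransduced cells. Patchiness in both calls for more primary or another antibody, while a vector carrying a CPSF6 guide or shRNA would make blank nuclei expected.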